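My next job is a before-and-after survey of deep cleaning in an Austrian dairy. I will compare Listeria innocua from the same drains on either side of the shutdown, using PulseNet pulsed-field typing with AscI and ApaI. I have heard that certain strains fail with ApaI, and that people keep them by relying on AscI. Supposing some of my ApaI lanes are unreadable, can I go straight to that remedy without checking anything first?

No, I need a control digest first. Some long-lived dairy types do give good AscI patterns and no usable ApaI pattern, so demanding both could hide a survivor of cleaning. That is most likely inherent to those strains, but a bad digest also spoils lanes. I will tally failures by type and run, then digest fresh, well-washed plugs with each enzyme alongside a known ApaI-cutting control strain. A failed control means fixing the procedure, and success throughout means using both enzymes. If only my suspects fail ApaI again, I will start by comparing the two samplings by AscI, keeping those isolates as "ApaI non-typeable".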